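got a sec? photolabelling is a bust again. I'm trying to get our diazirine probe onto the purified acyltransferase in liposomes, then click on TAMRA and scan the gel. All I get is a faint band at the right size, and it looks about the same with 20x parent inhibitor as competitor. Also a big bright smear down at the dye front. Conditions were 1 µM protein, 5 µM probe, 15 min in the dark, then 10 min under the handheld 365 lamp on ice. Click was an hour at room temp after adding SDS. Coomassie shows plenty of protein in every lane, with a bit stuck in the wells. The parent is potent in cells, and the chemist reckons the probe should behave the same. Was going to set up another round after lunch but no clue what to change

Your probe is probably mostly in the lipid. That smear fits labelled lipid plus free dye, and the uncompeted band looks like background.

After lunch, try 0.2, 1 and 5 µM probe in your lowest-lipid prep, with protein in DDM alongside. Preincubate with or without 20x parent for 30 minutes, and include a no-UV lane. Irradiate uncovered, 1 to 2 cm from the lamp. Click with fresh ascorbate and SDS below about 0.5%, then precipitate with methanol/chloroform to clear the smear. Don't boil, as that encourages aggregation in the wells.

If you can, first check that both compounds inhibit these liposomes. If only the parent does, take the probe back to the chemist. If neither does, try adding acyl-CoA, labelling native membranes or, if you're using DMPC, titrating in native-like lipids, since compounds that enter through the bilayer may penetrate DMPC poorly. If both do but labelling stays nonspecific, the diazirine probably needs moving.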